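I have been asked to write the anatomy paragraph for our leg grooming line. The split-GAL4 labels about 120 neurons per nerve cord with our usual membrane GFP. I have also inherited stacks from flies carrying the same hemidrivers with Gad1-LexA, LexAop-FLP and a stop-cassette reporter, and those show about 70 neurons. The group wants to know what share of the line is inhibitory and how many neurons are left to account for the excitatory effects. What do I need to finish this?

These counts come from different genotypes with different reporters, and an intersection can label cells that were never in the counted parent pattern. Dividing 70 by 120, or calling the other 50 a remainder, assumes that all 70 lie among the 120. I have not shown that. Transmitter intersections can add up to nearly twice their parent, and recounting would only reproduce the error. The evidence for that size is thin and the cause is unsettled, so I must test our line and cannot borrow a correction.

First I will count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions. Then I will add the three intersections. An excess beyond counting error means overlap, outside cells or both. A match would not settle things, because missed cells could cancel extra ones.

Next I will stain for GABA, in the GABAergic intersection for purity and in the other two for overlap. If mutually exclusive classes still outnumber the parent, I should suspect outside labelling. Multiplying 70 by the purity would not help, since a truly GABAergic cell can still be an outsider. I will also compare positions, projections and brightness across genotypes, and look for leak in controls lacking FLP or one hemidriver.

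The measurement that answers the group's question is GABA staining in the parent itself, so that gets priority. For each animal, I will divide the cells positive for both GFP and GABA by all GFP-positive cells. Subtraction is valid there too, because I am scoring only parent cells in one specimen. For the other transmitters I would use in situ hybridisation, as ChAT and VGlut antibodies label cell bodies poorly.

Until then, my paragraph gives each count with its genotype, spread and sample size, without a percentage or remainder. I will write "the Gad1-LexA intersection" and note that outside cells could contribute to its behavioural effects.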